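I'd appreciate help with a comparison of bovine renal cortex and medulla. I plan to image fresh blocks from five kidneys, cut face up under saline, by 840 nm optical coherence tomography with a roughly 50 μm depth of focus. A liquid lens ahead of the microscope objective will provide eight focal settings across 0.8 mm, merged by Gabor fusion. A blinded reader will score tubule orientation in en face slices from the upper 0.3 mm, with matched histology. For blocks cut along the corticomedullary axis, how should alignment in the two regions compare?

The medulla should be much more strongly aligned. Its collecting ducts, loops of Henle and vasa recta run in parallel towards the papilla, giving lengthwise stripes in your slices. Cortex should show mostly curved, variously oriented profiles of convoluted tubules, interrupted by glomeruli and aligned medullary rays.

Refocusing the liquid lens could soften some depths, as could the gaps between focal settings. However, your depth of focus implies a lateral resolution of roughly a few micrometres, while most tubules are tens of micrometres wide and run much farther. Even two- or threefold blurring would leave their direction readable, and both regions share the same optics. Histology should confirm the contrast.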